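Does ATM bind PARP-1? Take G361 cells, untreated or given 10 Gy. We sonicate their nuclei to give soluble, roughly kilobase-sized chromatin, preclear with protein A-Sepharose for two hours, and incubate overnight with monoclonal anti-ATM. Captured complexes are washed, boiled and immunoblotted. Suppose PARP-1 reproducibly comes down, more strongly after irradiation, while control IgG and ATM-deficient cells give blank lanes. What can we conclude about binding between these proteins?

My first question is what the antibody actually lifts out of this extract. A kilobase of chromatin carries about five nucleosomes and has two broken ends, leaving ample room for proteins that never touch each other. PARP-1 is abundant and binds both nucleosomes and DNA ends avidly, including those made by sonication. ATM also associates with damaged chromatin. Capturing ATM could therefore bring down PARP-1 through DNA alone, and since a blot needs only a small fraction of the PARP-1 pool, this could account for the entire band.

Do the controls cancel that contribution? Control IgG and ATM-deficient cells rule out bead sticking and antibody cross-reaction, but neither captures ATM-bound chromatin. They lose the bridge along with ATM, so they would be blank under either explanation. Preclearing doesn't remove soluble chromatin either.

The irradiation effect doesn't settle it, because 10 Gy recruits ATM to chromatin, so each captured ATM is more likely to carry DNA. It also stimulates synthesis of poly(ADP-ribose), another possible bridge.

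I can conclude that ATM and PARP-1 are recovered in the same material, more so after irradiation, but I can't conclude that they bind each other. I would repeat the precipitation with ethidium bromide at about 50 µg/mL and, separately, after Benzonase digestion, confirming DNA removal and equal ATM recovery. Loss of PARP-1 would indicate DNA-dependent association. If it persisted, I would test a PARP inhibitor for polymer dependence, then use purified, DNA-free proteins to establish direct binding.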